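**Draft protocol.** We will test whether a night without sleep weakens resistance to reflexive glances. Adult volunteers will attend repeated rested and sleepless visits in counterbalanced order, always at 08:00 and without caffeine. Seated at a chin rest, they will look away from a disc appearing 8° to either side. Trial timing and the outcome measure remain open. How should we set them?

**Comments.** The treatment could alter pace and attentiveness as well as the ability being studied. If all three feed one score, their effects can add or cancel without showing which moved.

Tired volunteers may lose track of the instruction, which would pass for stronger reflexes. They may also respond later, giving themselves time to overcome the disc's attraction and hiding a real deficit.

Mean antisaccade accuracy cannot separate capture from lapses and timing, and neither can a latency cutoff. Under urgency, capture peaks around 100 ms after the cue, but without it, reflex-like errors often arrive at 160–250 ms. The evidence differs across labs, so verify the pattern in your volunteers.

1. Use fixation offset as the go signal, with a 450 ms deadline. Present the disc after an unpredictable 0–350 ms gap, and allow movement before it appears.
2. Pilot in both states until cue-to-saccade times span 0–300 ms, especially 70–170 ms. Extend the deadline if accuracy is still climbing at 300 ms.
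3. Gather several thousand trials per person and state across visits, keeping fast guesses.
4. Plot accuracy against cue-to-saccade time, checking for a start near chance and a dip below it.
5. Compare the dip and the time to reach 75% correct. Count lapses only on each state's own plateau.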